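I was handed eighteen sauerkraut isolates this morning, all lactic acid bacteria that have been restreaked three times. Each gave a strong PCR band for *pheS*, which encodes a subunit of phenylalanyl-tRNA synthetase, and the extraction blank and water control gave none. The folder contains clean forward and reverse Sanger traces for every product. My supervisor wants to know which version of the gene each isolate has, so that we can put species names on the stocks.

These came from a mixed ferment, so can I trust that each sequence belongs to its isolate? That becomes a problem when screening for a gene the isolate might lack. With no competing template, a trace of someone else's DNA can amplify into a band and sequence perfectly, even after restreaking. A carriage claim then needs copies per genome or a genome sequence.

But *pheS* is an essential housekeeping gene. Every one of these isolates brings its own copy in every genome. Stray DNA at a thousandth of that level would be competing with abundant native template for the same primers, and Sanger sequencing reports the dominant product. Strong bands, clean traces and empty controls fit that picture. Measuring abundance would only tell me that these bacteria have a gene they can't live without, so I'll do the ordinary identification.

1. I'll match the trace files to the stock numbers and trim primers and poor-quality ends.
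2. I'll assemble each forward and reverse pair, settling any disagreements from the chromatograms.
3. I'll translate each consensus to check the reading frame, since an unexpected stop in this gene would most likely be a base-calling error.
4. I'll align the sequences and group identical ones as the same allele over the region read.
5. I'll compare each allele with type-strain sequences, noting identity, alignment coverage and the distance to the next closest species.
6. I'll build a tree with those references and assign a species wherever an isolate clearly groups with one. Any that fall between close relatives will keep a provisional name until I've read a second locus.
7. I'll enter the allele, species and reference accession in the stock records and archive the traces.

The existing reads are enough to start, and I should be able to send the table today.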